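Fish surveys are supposed to turn spotters' sightings into biomass. I've been reading how distant schools may get lumped into one record while close ones are listed individually. The analyst sees fewer records far away, and compensates for supposedly missed fish that were already included.

My other reading concerned overactive fly synapses. Their spontaneous electrical blips are used as the measure of one transmitter packet, but probably often comprise several. Dividing a full response by that inflated unit gives too few packets. Both methods trust a unit whose membership changes with conditions.

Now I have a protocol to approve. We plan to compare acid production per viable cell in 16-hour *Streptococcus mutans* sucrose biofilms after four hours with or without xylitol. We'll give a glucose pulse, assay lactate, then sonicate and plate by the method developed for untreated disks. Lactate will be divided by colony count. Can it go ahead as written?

My trusted unit is the colony, which could begin with one bacterium or a whole fragment. Fragments would lower the count as lumped schools do, and inflate output per unit as compound blips do. If they predominate after xylitol, acid per cell will read high, and I could overlook real inhibition.

Xylitol can indeed strengthen this biofilm within four hours, seemingly through a surface lectin that holds cells to glucans, leaving fragments where controls disperse fully. I'll withhold approval until we've compared 4, 8, 12 and 16 ten-second cycles by microscopy. The protocol should then specify, for both arms, the fewest cycles that break up xylitol disks without reducing control viability.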